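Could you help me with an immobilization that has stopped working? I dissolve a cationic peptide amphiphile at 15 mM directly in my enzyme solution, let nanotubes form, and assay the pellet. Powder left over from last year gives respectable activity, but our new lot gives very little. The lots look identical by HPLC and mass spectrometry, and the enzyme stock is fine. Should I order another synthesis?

The telling detail is that the older powder works better. It may have partly assembled in storage, leaving less free monomer to inhibit your enzyme. Neither purity check would reveal that.

Before reordering, compare the lots by electron microscopy. Inhibition is documented for few systems, so also test enzyme alone against enzyme with equal concentrations of fresh peptide or isolated tubes. If only fresh peptide inhibits, assemble the new lot by itself for three days, ultracentrifuge, and replace the supernatant with clean buffer. Only then add enzyme, allowing 16–20 hours at 4 °C for binding.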